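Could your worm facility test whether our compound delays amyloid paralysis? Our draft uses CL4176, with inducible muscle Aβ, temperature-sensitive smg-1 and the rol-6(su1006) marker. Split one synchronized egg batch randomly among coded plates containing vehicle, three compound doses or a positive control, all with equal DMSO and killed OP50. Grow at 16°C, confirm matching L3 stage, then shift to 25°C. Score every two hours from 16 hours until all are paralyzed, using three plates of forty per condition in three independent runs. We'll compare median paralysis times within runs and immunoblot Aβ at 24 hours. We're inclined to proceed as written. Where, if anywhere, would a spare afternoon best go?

Paralysis in CL4176 depends strongly on the stage at which the worms are warmed, so a compound that merely slowed development could look protective. Here the eggs come from one batch, are assigned at random, and are confirmed to be at matching L3 stage before the shift, which closes off that route. A compound could also act by changing bacterial growth or being metabolized by the food, but the OP50 is killed. DMSO is equal throughout, and coding keeps expectations out of a somewhat subjective score.

The roller marker gives me a moment's pause, because it alters both the cuticle and the way the animals move. If they were being compared with a nonrolling strain, drug uptake and scoring could differ for that reason alone. Every plate carries the same marker, however, so it cannot by itself separate treated worms from vehicle.

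The induction system is the more serious possibility. Warming disables smg-1 and lets the Aβ transcript accumulate, so a compound that preserved message decay or weakened transgene expression would delay paralysis without making Aβ any less toxic. The 24-hour immunoblot already addresses this. A delay with comparable Aβ would favor reduced toxicity, while a delay with less Aβ would point toward production or clearance. Either answers whether paralysis is delayed, and separating the mechanisms can wait until there is an effect to explain.

As for timing, two-hour scoring could blur a very small shift, but should resolve a delay of several hours. Following every plate to complete paralysis means that even a strongly protected group yields a median. Differences in warming or egg quality between days are handled by comparing within runs, and three independent runs will show whether the effect repeats. If the compound does nothing, the positive control will tell me whether the assay was capable of showing protection.

I cannot find a gap that the spare afternoon would usefully fill, so I would run the protocol as written.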